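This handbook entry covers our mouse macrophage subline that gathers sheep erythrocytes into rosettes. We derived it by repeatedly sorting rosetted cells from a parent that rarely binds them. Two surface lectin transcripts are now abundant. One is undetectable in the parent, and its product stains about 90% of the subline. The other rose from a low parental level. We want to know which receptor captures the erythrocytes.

1. Keep both lectins on the list. Sorting recovers whole cells, so it enriches any bystander displayed beside the receptor. Absence from the parent and near-universal staining can both describe that bystander, while the real receptor may have been weakly transcribed all along.
2. Make both extracellular regions at once, because an extra construct is cheaper than starting over.
3. Measure their binding to sheep erythrocytes by flow cytometry, with positive and negative control proteins. Multimerize them, since single lectin sites often bind weakly.
4. Titrate antibodies against each into rosetted cultures, alongside isotype controls. This tests whether the rosettes depend on that protein.
5. Stain parent and subline with both antibodies. Fractions p and q overlap by at least p + q − 1. Use cross-adsorption and two-color staining, because cross-reactivity can imitate shared display.
6. Accept the lectin whose staining, binding and blocking agree. Treat one that fails both functional tests as a probable bystander after checking its folding. An antibody can miss the binding site, so failed blocking alone settles nothing.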